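At the bottom of an aluminium well narrower than a wavelength of light, an anchored molecule transfers energy to any dye-labelled protein that binds it. Protein stuck to the well glows too, inflating the count, but fails to dim the anchored dye. Whenever apparatus can mimic the process under study, one readout is insufficient.

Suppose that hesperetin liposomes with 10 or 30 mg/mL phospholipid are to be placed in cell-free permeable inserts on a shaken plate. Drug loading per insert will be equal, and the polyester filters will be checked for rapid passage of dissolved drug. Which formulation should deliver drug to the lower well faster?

Again a single signal combines the sample's behaviour with that of a surface, whose many weak binding sites can detain passing material. The filter matches the metal well, and false slowness matches false binding. The richer liposomes may therefore appear slower whatever their true release. That happens with quercetin vesicles on nylon, probably through vesicle association, but needs testing on polyester.

Neither fast passage of solution nor a wide margin over the liposomes settles the order. Test both formulations on two filter materials of equal pore size, in about six replicates. Record lag as well as rate, and extract each filter in ethanol to measure retained drug. A reversed ranking implicates at least one filter; prefer the one with short lags and low retention, especially at 30 mg/mL.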